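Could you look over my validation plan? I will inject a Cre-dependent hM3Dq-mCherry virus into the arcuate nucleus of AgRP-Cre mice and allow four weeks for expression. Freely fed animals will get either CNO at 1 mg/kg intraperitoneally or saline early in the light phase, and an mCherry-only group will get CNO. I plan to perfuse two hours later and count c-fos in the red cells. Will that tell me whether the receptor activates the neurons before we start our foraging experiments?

Your receptor is hM3Dq, which couples to Gq, and that makes c-fos a good choice. The stain misleads when the designer receptor in AgRP neurons couples to Gs. Two hours after CNO, that receptor raises phosphorylated CREB (pCREB) without a detectable rise in c-fos, even though it drives feeding for days. Gq activation in the same cells gives strong c-fos and no detectable rise in pCREB, so switching markers would cost you your signal.

Keep the mice fed up to the injection, since fasting activates these neurons by itself, and handle all three groups alike. Take matched levels through the arcuate nucleus, stain them in one batch, and have someone count them blind to treatment. For each mouse, divide the number of cells positive for both mCherry and c-fos by the total number of mCherry cells. Compare groups with the mouse as the unit. The saline group gives you the baseline, and the mCherry-only group checks for effects of CNO without the receptor.

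Go ahead with c-fos at two hours as you planned.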